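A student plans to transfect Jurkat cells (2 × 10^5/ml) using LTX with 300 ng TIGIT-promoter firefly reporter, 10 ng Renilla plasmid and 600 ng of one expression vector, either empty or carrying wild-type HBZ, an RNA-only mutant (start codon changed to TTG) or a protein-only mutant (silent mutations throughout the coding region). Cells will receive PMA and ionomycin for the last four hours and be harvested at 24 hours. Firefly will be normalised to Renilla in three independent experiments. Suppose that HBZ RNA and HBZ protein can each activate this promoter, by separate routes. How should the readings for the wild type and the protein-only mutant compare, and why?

Firefly luciferase reports TIGIT promoter activity, while Renilla corrects for differences in transfection and cell recovery. PMA and ionomycin give every sample the same activating stimulus. The HBZ constructs separate the two products of the gene. The wild type supplies both native RNA and protein. The TTG mutant keeps almost the same RNA but prevents normal translation. The silent mutant encodes the same protein, but its rewritten sequence disrupts the features through which the RNA acts.

The wild type should therefore give a higher firefly-to-Renilla ratio than the protein-only mutant, and both should exceed the empty vector. The wild type engages both routes to the promoter, whereas the mutant engages only one.

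Could unequal expression upset this ranking? Recoding can change transcript abundance, and Renilla would not correct for that. To erase the gap, however, the mutant would have to make enough extra protein to replace the entire RNA contribution, while lower expression would only widen it. With the same vector, DNA dose and harvest time, nothing here points to such compensation, so this bears mainly on the size of the difference.

The expected order is wild type, then protein-only mutant, then empty vector. The RNA-only mutant should also fall between wild type and empty vector. The two routes need not add exactly, and the supposition does not say which single-route mutant will be stronger.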